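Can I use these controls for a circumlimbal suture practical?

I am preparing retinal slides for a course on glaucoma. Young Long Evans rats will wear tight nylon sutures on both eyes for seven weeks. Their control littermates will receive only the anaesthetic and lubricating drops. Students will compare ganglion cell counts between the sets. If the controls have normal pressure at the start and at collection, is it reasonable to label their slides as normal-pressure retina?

Yes, that is reasonable. The controls that cause trouble in this model are those left wearing a sham suture. In Long Evans rats, a snug one brings on sustained hypertension in around half of eyes within three to five weeks, even though pressure is normal when it is tied. Those retinas lose ganglion cells and start to resemble the glaucoma specimens.

Your littermates get only anaesthetic and drops. The suggested explanations for the late rise are a loop that gradually tightens and scarring where the thread runs under the conjunctiva, and these eyes have neither a loop nor any needle passes. They also belong to separate animals from the sutured eyes. Normal readings at the start and at collection can be taken at face value, as for any healthy young rat.

Collect both groups at seven weeks, stain them together, and label the littermates' slides as unsutured, normal-pressure controls for the students to count.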